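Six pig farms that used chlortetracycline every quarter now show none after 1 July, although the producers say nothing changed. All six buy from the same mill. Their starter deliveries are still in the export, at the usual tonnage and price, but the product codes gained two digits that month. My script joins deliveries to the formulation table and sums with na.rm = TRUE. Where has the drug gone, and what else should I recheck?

The drug is almost certainly still in the feed and is being lost in your join. The new codes probably have no match in the formulation table, so the inclusion rate becomes NA, and summing with na.rm = TRUE returns zero when every value is missing.

Run dplyr::anti_join() on deliveries against formulations by product code. If the starter deliveries from July appear, ask the mill for its mapping of old to new codes and the current inclusion rates, then add them with effective dates. Avoid simply trimming the two digits, which may identify different medications or strengths. If the codes do match, look for blank or zero drug fields. A July feed label or prescription will settle whether the feed was still medicated.

Next, recheck every product and farm supplied by that mill, including grower feeds and other drugs. Farms with a second supplier could show a believable decline instead of an obvious zero. Run the same check on other mills and earlier years, and confirm that row counts and tonnage are unchanged by the join, since duplicate codes inflate totals.

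Make the script stop on unmatched codes or missing concentrations, give unmedicated feeds an explicit zero, and remove na.rm = TRUE from that sum. Treat the affected quarters as missing until you can rerun them, and correct any figures already circulated.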